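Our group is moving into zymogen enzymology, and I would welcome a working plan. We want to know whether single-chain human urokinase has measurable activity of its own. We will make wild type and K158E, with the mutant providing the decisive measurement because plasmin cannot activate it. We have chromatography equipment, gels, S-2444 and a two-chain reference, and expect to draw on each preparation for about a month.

Give the mutant the same protection as wild type. Urokinase seems to cleave after position 158 even when it holds glutamate, so refrigerated K158E can accumulate enough active enzyme to dominate your signal.

The essential precaution is to move both proteins into PBS, pH 7.4, with 10 mM benzamidine right after purification and dialysis. For every session, concentrate an inhibited aliquot as needed, remove the benzamidine by size exclusion, and assay immediately. Never save the eluate.

Begin at 37 °C with 100 nM protein and 50 µM substrate, alongside a blank and your reference. Divide the blank-corrected rate by kcat × E × S / (KM + S), using the reference's constants and your enzyme and substrate concentrations, E and S. This gives the apparent active fraction. Report an upper limit if fresh protein is indistinguishable from the blank.

Run reducing and nonreducing gels each time, since two-chain enzyme coelutes with zymogen. Reduced bands around 36 and 24 kDa reveal activation.

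Support for mutant self-activation is modest, and benzamidine may not protect for a whole month. Follow the fraction from day zero and purify again if it rises beyond replicate error.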